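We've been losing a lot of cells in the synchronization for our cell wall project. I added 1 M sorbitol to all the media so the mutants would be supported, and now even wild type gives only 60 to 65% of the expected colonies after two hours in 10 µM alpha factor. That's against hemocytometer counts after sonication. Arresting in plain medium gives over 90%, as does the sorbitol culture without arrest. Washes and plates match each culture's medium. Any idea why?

My best bet is the sorbitol itself. With high-dose alpha factor, 1 M sorbitol can kill even wild-type cells that tolerate either alone, which fits your controls. Dead cells still get counted on a hemocytometer.

Try 0.5 to 0.75 M KCl as the support instead, including washes and plates, since cells usually survive pheromone much better in it. The mechanism is unclear, and your strain or pregrowth in osmolyte could change the outcome.

To check, and to rule out damage to fragile shmoos, arrest wild type in sorbitol, KCl and plain medium. Stain with 0.01% methylene blue in matching medium before handling, after washing and after sonication. Plate each stage.

- If cells are already dead only in sorbitol, switch to KCl. Confirm the arrest by counting unbudded cells, since osmotic stress can delay it.
- If death follows sonication, use the weakest pulse that separates cells, or vortex instead.
- If it follows washing or dilution, check that every liquid contains osmolyte, including the sonication buffer and plating diluent. Spin gently, at about 1,000 g.
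- If they stay viable, look for reclumping or sticking to tubes before plating, and give the plates another two days.

Check that KCl supports your mutants, and recheck their viability after arrest, as they will probably be more sensitive. Sorbitol remains fine without pheromone. If you must arrest in it, try 90 minutes and titrate down to 2 to 5 µM for BAR1 cells, or 50 to 100 nM for bar1 cells. Should losses persist, try 0.5 M sorbitol if the mutants tolerate it, or collect G1 cells by elutriation.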